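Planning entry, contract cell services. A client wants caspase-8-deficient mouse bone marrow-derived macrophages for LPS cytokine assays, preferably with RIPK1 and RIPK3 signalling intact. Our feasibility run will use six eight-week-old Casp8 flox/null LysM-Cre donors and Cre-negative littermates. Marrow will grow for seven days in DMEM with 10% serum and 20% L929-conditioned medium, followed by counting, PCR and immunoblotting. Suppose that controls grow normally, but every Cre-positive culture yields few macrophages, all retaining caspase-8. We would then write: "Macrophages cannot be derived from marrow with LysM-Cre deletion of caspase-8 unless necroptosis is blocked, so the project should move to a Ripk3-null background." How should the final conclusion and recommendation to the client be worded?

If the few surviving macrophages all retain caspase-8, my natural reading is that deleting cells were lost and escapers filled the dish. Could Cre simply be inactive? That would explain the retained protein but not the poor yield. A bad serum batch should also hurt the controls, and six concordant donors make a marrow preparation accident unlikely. Inside a flox/null progenitor, a single Cre excision removes the last working copy of Casp8. Could that happen too soon? Early myeloid cells need caspase-8, so prompt deletion might kill them and leave only escapers. With two floxed copies, complete loss might wait until the cells can tolerate it. The undefined L929 supplement is another possible stress, and nothing in this run demonstrates necroptosis.

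I could not predict from this that another design would work. Limited experimental evidence indicates that flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF can give deleted macrophages without rescue. The timing explanation is unproven, the two changes have not been separated, and laboratories get mixed results, so a small local trial must decide.

I would write: "Our flox/null, L929 protocol did not yield caspase-8-deficient macrophages. This does not establish a need to block necroptosis. We recommend piloting Casp8 flox/flox LysM-Cre marrow in 100 ng/mL recombinant M-CSF, with RIPK1 and RIPK3 intact. Because success varies, we will confirm deletion in the harvested cells and compare yield with Cre-negative littermates."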